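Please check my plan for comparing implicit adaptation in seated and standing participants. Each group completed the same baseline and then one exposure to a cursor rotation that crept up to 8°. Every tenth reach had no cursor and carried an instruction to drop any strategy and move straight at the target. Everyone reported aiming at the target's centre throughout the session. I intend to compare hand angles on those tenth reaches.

Your plan is sound. Such probes mislead when leftover strategy differs between conditions, as it can when people recall an aiming solution during relearning. Your participants aimed at the target throughout, so they had no strategy to carry into the probes. Their prior practice was also equal.

Subtract individual baseline bias, average the probes within predefined early and late windows, and compare the postures with two-sided tests, treating participants as the unit of analysis. Report the differences and their confidence intervals as estimates of the effect on implicit adaptation.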